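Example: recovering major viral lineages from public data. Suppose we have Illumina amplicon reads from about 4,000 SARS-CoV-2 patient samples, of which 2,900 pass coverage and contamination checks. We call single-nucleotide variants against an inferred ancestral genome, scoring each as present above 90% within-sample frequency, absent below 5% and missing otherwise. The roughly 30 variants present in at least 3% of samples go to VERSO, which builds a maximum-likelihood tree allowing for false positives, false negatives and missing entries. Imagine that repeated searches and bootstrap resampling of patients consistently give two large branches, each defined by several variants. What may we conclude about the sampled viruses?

The tree rests on common variants that are nearly fixed within patients, which are well suited to recovering deep divisions. The main question is whether anything besides shared ancestry could produce the same stable pattern.

Amplicon artefacts are one candidate, since primer effects and laboratory-specific errors recur across samples and would survive resampling of patients. To create these branches, however, they would have to produce several coordinated calls above 90% frequency in a large group of samples. Most such errors appear at low or intermediate frequency, and here would be scored as absent or missing. Amplicon dropout likewise yields missing entries, provided uncovered sites are treated as such, while mixed samples are largely handled by the thresholds and contamination checks. An isolated bad site is possible, but a whole artificial branch is unlikely.

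Recurrent mutation or recombination could also violate the assumption that each variant arose once. Either might misplace a site or a minority of samples. Overturning the main split would require several variants to arise together repeatedly, or extensive exchange between the groups, which fits poorly with two consistently recovered sets of linked variants.

The filters limit the scope. A 3% threshold requires about 87 of the 2,900 samples, so rare lineages and recent subdivisions will be invisible. Excluding 1,100 samples and relying on public submissions may alter the branches' proportions, but would not manufacture their defining combinations of mutations.

The reasonable conclusion is that the analysed viruses fall into two major, well-supported genetic lineages, each descended from an ancestor carrying its defining variants. Those variants can be used to assign samples and match the branches to named lineages. The direction of the earliest changes depends on the inferred ancestral genome, and the tree alone does not establish who infected whom, population prevalence, or any difference in transmissibility or severity.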